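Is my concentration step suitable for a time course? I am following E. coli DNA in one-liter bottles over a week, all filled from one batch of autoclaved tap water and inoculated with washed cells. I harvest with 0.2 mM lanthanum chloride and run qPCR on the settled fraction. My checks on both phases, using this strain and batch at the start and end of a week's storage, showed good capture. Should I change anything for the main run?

Keep your procedure as it is. Lanthanum capture can collapse when a protocol developed in autoclaved tap water is transferred to non-autoclaved tap water, and that is when you should add 20 mM sodium bicarbonate beforehand. You are making no such transfer, because every bottle contains the same autoclaved water in which you confirmed capture for this strain. Mix for 20 minutes, settle for 60, remove the upper 90% and homogenize the remainder for qPCR. Revisit the question only if you change the water or the organism.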